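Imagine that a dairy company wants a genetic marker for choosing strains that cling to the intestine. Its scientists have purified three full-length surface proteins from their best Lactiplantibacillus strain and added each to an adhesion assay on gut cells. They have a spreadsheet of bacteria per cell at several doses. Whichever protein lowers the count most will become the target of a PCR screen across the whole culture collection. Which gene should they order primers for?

They cannot choose yet, because the ranking might put their best adhesin last. An added protein occupies host receptors, which lowers the count. But if it also reattaches to bacteria, it fastens more of them down, sometimes ten times as many or more. The spreadsheet records the net effect, and the entire screen would inherit any error.

Before ranking, test each protein by flow cytometry on bacteria and on gut cells, with antibody-only controls. Trim any that binds both down to its ligand-binding domain. Accept that fragment only when host binding survives and bacterial binding has vanished into background.

Now repeat the assay with fragments, their full-length parents and an irrelevant protein together, for an hour at 0.1–10 µg/ml, or higher if needed for saturation. Divide bacteria per cell by the control value to get R, and compare 100 × (1 − R) only among reagents that cannot bind bacteria. A candidate whose parent raises adhesion while its fragment lowers it belongs on the shortlist. Since paralogs can share receptors, seek confirmation by deletion and complementation before committing to a marker.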